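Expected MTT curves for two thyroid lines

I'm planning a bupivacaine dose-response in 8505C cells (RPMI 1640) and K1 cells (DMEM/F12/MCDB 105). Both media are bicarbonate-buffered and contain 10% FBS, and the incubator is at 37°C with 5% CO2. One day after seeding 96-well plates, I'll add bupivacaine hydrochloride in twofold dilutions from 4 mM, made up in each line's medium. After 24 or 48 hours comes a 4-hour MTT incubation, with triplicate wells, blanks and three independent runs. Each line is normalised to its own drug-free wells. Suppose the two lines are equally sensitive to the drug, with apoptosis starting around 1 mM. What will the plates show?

You should see two roughly overlapping curves, near 100% at low doses, starting to fall around 1 mM and dropping substantially at 2 and 4 mM. The decline should be deeper at 48 hours.

Could the hydrochloride itself make the media harmful? At 4 mM it adds only about 8 mOsm/kg to roughly 290. With a pKa near 8.1, it releases less than 1 mM acid, which either bicarbonate buffer absorbs with a shift below roughly 0.1 pH unit under CO2. Neither change would kill these cells or separate the lines. Normalising to each line's own controls removes baseline differences in MTT reduction, so the curves will reflect their shared bupivacaine sensitivity.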